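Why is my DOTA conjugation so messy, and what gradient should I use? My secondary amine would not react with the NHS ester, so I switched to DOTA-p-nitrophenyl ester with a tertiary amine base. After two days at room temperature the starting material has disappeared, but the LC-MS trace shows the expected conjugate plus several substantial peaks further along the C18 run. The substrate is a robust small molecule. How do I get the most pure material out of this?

Hold off on the column, because those later peaks may be recoverable product. This reagent can leave one, two or three extra p-nitrophenyl groups on the conjugate's chelator, presumably as esters of its remaining acids. Heat removes them. Even a perfect gradient run now would send all of that material to waste.

First, check the masses. Calculate M = amine + 386.18 + 121.02n, using the neutral monoisotopic mass of your amine and n = 0, 1, 2 and 3. The product is n = 0. Singly charged ions will be about 121 apart, and doubly charged ions 60.5 apart. If you find no adducts, skip the heating and purify.

If you do find them, stir the reaction mixture at 70 °C for 3 hours. This is the step that matters most. Do it before evaporating or adding acid, since losing the base should slow cleavage. Try an aliquot first if you have any doubt that your molecule survives warm base.

Next, cool a sample and rerun the LC-MS. You want the adducts to vanish and the product to grow. Do not judge by free p-nitrophenol, which also comes from leftover reagent. If adducts remain, keep heating and check hourly, stopping if degradation appears. A little water might help a very dry mixture, but that is untested, so try it on a small portion.

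Finally, cool the mixture, remove the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA. Watch 317 nm to locate p-nitrophenol. Combine fractions that are at least 95% pure and contain neither adducts nor metal complexes, and freeze-dry them.

The time and temperature are working conditions and have not been optimized. How much you gain depends on the adducts' share of your conjugate. Your peak areas give a rough estimate, although the nitrophenyl groups absorb UV and make that share look larger.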